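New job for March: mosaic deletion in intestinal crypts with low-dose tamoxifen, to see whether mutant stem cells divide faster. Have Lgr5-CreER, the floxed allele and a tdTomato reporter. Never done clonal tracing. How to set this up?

I'd induce sparse labelling, then compare clone growth and EdU uptake between floxed and control mice. You need both, because clones can also expand through better survival or niche retention.

1. Start breeding now. Compare flox/flox with +/+ mice, all carrying one copy each of Lgr5-CreER and tdTomato, and induce at 8 to 12 weeks.
2. Pilot single intraperitoneal tamoxifen doses of about 0.05, 0.15 and 0.5 mg in corn oil, with two or three mice each. At day 3 or 4, aim for labelling in under 10% of crypts, so that most clones start from one cell. Include oil-only controls, since sensitive tdTomato reporters can leak.
3. Check that red cells have lost your gene. This is the main trap, as the reporter often recombines more readily than two floxed alleles. Use antibody staining or BaseScope against the deleted exon, or genomic qPCR on sorted cells.
4. Harvest at days 4, 7, 14 and 28, with four or five mice per genotype each time. Give EdU at about 25 mg/kg two hours beforehand.
5. Take the same intestinal segment every time, because recombination varies along the gut. Fix in 4% paraformaldehyde and image whole mounts or thick cryosections by confocal. The EdU click reaction can quench fluorescent proteins, so stain for GFP and RFP afterwards.
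6. Score about 100 clones per mouse blind, recording the fraction of the crypt base circumference labelled and the proportion of fully red crypts. Count EdU in red stem cells between the Paneth cells, and treat the mouse as the replicate. The common Lgr5-EGFP-IRES-CreERT2 allele is silenced in many crypts, so use GFP positive crypts as your denominator for labelling frequency.

Higher EdU uptake together with earlier crypt takeover supports faster division. If deletion is poor at clonal doses, raise the dose and compare EdU in confirmed mutant crypts with undeleted neighbours.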